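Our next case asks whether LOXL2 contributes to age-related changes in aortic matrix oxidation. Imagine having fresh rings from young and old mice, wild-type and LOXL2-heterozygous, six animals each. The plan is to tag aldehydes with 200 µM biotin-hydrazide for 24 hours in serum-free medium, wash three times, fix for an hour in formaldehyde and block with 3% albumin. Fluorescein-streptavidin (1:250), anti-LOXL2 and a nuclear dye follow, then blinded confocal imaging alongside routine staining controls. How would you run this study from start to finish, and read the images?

We would run the study as planned and ask whether matrix fluorescence rises less with age in heterozygotes than in wild-type mice. That pattern would support a contribution from LOXL2.

We label fresh rings from all four groups in balanced batches, then wash, fix, block, stain and image blind at fixed settings. We measure extracellular fluorescein in matched wall regions, average the rings from each mouse, and test the age-by-genotype interaction with six animals per group. Fluorescein reports accessible aldehydes, the nuclear dye locates cells, and the antibody shows whether heterozygotes have less LOXL2.

Could streptavidin sticking, or binding the tissue's own biotin, mislead us? It would have to occur in the matrix and vary with both age and genotype. Endogenous biotin is mainly on intracellular carboxylases, albumin limits sticking, and our routine no-hydrazide controls measure what remains, along with elastin autofluorescence. After subtracting each group's background, we can read the differences as matrix aldehydes. An equal rise in both genotypes would mean that losing one LOXL2 copy gives no detectable protection.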